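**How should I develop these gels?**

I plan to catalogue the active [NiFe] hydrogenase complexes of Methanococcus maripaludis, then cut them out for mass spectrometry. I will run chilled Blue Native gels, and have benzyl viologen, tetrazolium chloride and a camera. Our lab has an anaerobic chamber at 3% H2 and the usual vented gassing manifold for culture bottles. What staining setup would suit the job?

**Best answer**

You want a complete list of things that may differ in responsiveness, so the strength of the test matters. Conditions sufficient for the keenest responders can leave others indistinguishable from background. In yeast, a dye test for restored wall chitin catches strong restoration on rich medium but can miss partial restoration. That shows up on buffered synthetic medium, possibly because the cells make more chitin there.

Your limiting condition could be hydrogen, since the chamber supplies roughly a thirtieth of what pure gas does. That can hide even a major cyanobacterial Hox complex, though nobody has settled how. I can only suspect the same for your methanogen, but an invisible band would never reach the mass spectrometer.

Take the inventory under 100% H2. Inside the chamber, seal the gel in anoxic buffer with 1 mM benzyl viologen, adding tetrazolium for permanence. Flush at the manifold and hold under pure hydrogen until no new bands appear. Include deletion controls where available. A duplicate in chamber gas, with equal load, dye and time, should tell you whether any forms need the higher pressure.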